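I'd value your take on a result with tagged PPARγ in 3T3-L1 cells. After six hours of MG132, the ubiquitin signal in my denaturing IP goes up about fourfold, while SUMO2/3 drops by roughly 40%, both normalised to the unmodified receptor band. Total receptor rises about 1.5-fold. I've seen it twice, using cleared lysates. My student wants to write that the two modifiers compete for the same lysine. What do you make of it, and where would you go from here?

I wouldn't claim competition yet, because normalisation could explain most of the drop. If the unmodified band rose 1.5-fold in the IP, unchanged SUMO signal would appear 33% lower, close to your 40%. Also, when most receptor is unmodified, neither modifier is likely to be short of lysines.

I'd proceed in this order:

1. Requantify the existing blots per equal cell input, checking that the bands and beads weren't saturated. If SUMO is flat, there is no loss to explain.
2. Repeat at zero, one, three and six hours, comparing cleared lysate, pellet and whole cells boiled and sonicated in SDS with 20 mM NEM. MG132 can make conjugates insoluble, so clearing may remove them. Aim for three independent experiments.
3. Blot those inputs for free SUMO2/3, which MG132 can deplete. Rescue by extra SUMO2 would support a supply problem.
4. If a real drop remains, test K107R and K395R (γ2 numbering), plus E109A, which disrupts the SUMO motif but keeps the lysine. More ubiquitin on E109A, lost when K107 is also mutated, would support competition. TAK-243 offers a complementary test, although blocking ubiquitination can also stabilise SUMO conjugates.

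For now, your student could write: "MG132 increased ubiquitinated PPARγ and reduced the ratio of SUMO2/3 conjugates to unmodified receptor in cleared lysates, while total receptor increased (two experiments)."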